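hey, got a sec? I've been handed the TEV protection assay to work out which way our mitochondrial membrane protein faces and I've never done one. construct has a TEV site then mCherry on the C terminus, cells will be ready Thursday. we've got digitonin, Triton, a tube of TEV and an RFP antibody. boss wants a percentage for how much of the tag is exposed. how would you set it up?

Sure. I'd split one batch of cells equally into digitonin alone, digitonin plus TEV, Triton alone and Triton plus TEV, then blot for loss of the full-length protein. Take your percentage from that loss, because blots can badly under-detect free mCherry and make an exposed tag look mostly protected. Low digitonin opens the plasma membrane but leaves mitochondria sealed, while Triton shows the most TEV can cut.

Assuming mammalian cells, use about half a million per tube in 50 µL of 20 mM HEPES pH 7.4, 110 mM potassium acetate and 2 mM magnesium chloride. Try 0.005 to 0.02% digitonin for five minutes on ice and pick the lowest dose that makes over 90% trypan blue positive. Do that on spare cells before Thursday if you can. Use 0.5% Triton for the other pair.

Add 1 mM DTT and about 10 units of TEV, incubate at 30 °C, and sample at 30 and 60 minutes to check that cutting has levelled off. Leave out cysteine protease inhibitors. Stop the whole reaction in SDS sample buffer without spinning, or you'll lose the released mCherry. Heat at 70 °C for ten minutes, since boiling can fragment it.

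Load equal amounts and normalise to total protein. For each detergent, the fraction cut is 1 − (full-length with TEV / full-length without). Divide the digitonin result by the Triton result, so 45% and 90% would give 50% exposed. Aim for three independent runs. If Triton cutting is below about 80%, add more TEV or time before trusting the number.

Band loss is imprecise at low cleavage and also counts degradation, so cross-check it. The mCherry bias may vary between setups, but if Triton cutting is complete, that lane's free band divided by the Triton-only full-length band gives your own correction factor, k. The digitonin fraction cut is then free / (free + k × full-length). If you can, also image mCherry leaving the mitochondria after adding TEV, which needs no transfer.

Cutting in digitonin means the C terminus faces the cytosol, provided the outer membrane stayed intact. Borrow a cytochrome c or Smac antibody and check that it stays in the pellet of a spare digitonin sample. Also check that the mCherry looks mitochondrial, since mistargeted protein will count as exposed. If the tag is protected, it could face the intermembrane space or matrix, and you'd separate those by repeating on isolated mitochondria with hypotonic swelling to open the outer membrane.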